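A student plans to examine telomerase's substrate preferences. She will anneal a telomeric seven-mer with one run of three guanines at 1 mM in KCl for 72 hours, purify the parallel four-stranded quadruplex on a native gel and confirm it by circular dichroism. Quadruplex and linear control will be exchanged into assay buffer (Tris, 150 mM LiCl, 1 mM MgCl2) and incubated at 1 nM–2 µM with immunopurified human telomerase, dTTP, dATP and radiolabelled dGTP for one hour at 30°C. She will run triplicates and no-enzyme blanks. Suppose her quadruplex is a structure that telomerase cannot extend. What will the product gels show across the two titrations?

Let's follow the quadruplex from tube to tube and ask what holds it together. We have four separate strands forming just three G-quartets, with potassium ions coordinated between them. Annealing at 1 mM in KCl drives assembly, and the native gel and circular dichroism confirm what we had at that stage.

Then we exchange it into 150 mM LiCl. Lithium supplies ionic strength but stabilises quartets very poorly, and neither Tris nor 1 mM magnesium replaces potassium in the channel. Could the structure survive anyway? Parallel four-stranded quadruplexes can dissociate very slowly in potassium, but channel ions exchange much faster than strands do. With so short a stack, we should expect substantial dissociation during the exchange and the hour at 30°C. Reassembly depends steeply on strand concentration, so at 1 nM–2 µM the loss is effectively irreversible.

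How much would matter? Each quadruplex releases four primers, and radiolabelling detects very little product. Even 5% dissociation at 2 µM quadruplex gives 400 nM free strand. The no-enzyme blanks will be empty either way.

So we should expect telomerase repeat ladders in both titrations, strengthening with concentration and probably looking quite similar, even though the intact quadruplex cannot be extended. She would be measuring released linear strands. She should keep KCl in the exchange and assay buffers, check that the dilute linear control stays unfolded, and run trace-labelled quadruplex on a native gel after a mock incubation at assay concentrations. She can then test whether the measured free strand accounts for any remaining product.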